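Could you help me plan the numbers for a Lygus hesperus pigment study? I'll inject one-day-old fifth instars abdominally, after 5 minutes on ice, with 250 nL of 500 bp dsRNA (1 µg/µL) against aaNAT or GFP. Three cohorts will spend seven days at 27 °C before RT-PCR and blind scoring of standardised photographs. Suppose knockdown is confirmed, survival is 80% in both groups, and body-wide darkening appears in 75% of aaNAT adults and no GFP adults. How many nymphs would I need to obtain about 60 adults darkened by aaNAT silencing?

The number depends on whether every darkened adult can be credited to silencing. A needle wound triggers melanisation, chilling stresses the nymph, and the buffer or dsRNA itself could provoke a response regardless of sequence. However, wound melanin is normally a local spot, and five minutes on ice comes days before the adult cuticle is pigmented. The GFP insects also receive all these treatments and none darken, so handling cannot plausibly explain body-wide darkening in 75% of the aaNAT group. Equal survival gives no sign of selective loss, and the phenotype fits the confirmed knockdown, since less aaNAT leaves more dopamine available for melanin.

Each aaNAT injection therefore yields 0.80 × 0.75 = 0.60 darkened adults on average, so 100 nymphs should give 80 survivors and about 60 darkened adults. An equal GFP group brings the total to 200, or about 34 per treatment in each of the three cohorts. If 60 is a firm minimum, 40 per treatment per cohort gives an expected 72. Any insects sacrificed for RT-PCR before scoring must be added.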